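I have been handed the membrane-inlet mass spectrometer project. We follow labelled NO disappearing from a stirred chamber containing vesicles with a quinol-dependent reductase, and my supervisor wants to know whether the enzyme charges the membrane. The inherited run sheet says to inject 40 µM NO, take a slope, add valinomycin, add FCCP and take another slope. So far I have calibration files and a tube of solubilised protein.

What would that second slope mean? It would combine relief from the gradient with any direct drug effect, and the spectrometer cannot separate those any better than an electrode can. If valinomycin cost me about a third of the activity, a true 1.5-fold stimulation would vanish. FCCP would not rescue it, since valinomycin would still be in the chamber.

I don't know that our protein is susceptible, so the solubilised sample comes first. I'll run solvent, valinomycin, FCCP and both, with our usual donor and doses, and divide each rate by the solvent rate. If FCCP gives about 1, I'll use it by itself on fresh vesicles. Otherwise I'll screen 10 µM CCCP.

The 40 µM injection bothers me too. That much NO can hold back uncoupled turnover especially, and consecutive slopes sample different concentrations. I'll run solvent and protonophore separately until the NO is gone, find the optimum, probably around 5–10 µM, and calculate uncoupled / coupled at an identical concentration there.

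Any stimulation must survive a change of donor. If there is none, I'll need a direct voltage measurement before calling the enzyme electroneutral.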